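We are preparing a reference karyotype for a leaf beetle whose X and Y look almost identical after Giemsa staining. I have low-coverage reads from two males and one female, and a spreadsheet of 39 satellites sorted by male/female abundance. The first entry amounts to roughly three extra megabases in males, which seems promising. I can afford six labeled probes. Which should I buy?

Buy three highly or moderately abundant tandem families whatever their ratios. Copies on autosomes can swamp a conspicuous Y block, and an unbiased satellite may sit at different places on X and Y.

Spend up to three probes on normalized male/female ratios of 2 or more, below 0.75, or families lacking female reads. Work downward by abundance, keeping rare male-biased families as possible Y-exclusive markers.

Your leading entry could be a variable autosomal cluster despite those three megabases. Compare signal positions in several beetles of each sex before labeling the karyotype.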